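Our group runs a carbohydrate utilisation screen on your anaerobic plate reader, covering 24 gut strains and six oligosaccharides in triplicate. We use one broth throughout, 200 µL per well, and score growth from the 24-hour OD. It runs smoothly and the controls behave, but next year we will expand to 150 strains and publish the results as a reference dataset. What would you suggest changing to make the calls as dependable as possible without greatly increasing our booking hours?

The biggest gain would come from replacing the single 24-hour OD with readings at about 0, 24, 48 and 72 hours, which catch slow growers. Incubate sealed plates in an anaerobic chamber and book the reader only for brief reads. With controls, 150 strains need about 40 full plates, so reserve continuous curves for ambiguous cases.

I would also make these changes:

- Run the triplicates from independent cultures on different days, with washed inocula at a starting OD near 0.05.
- Give every strain a no-sugar well and a glucose or other usable sugar control. Pilot the broth first, and score strains failing their positive control as undetermined until retested in a suitable medium.
- Retest negatives in a second broth with its own controls, using yeast-Casitone (YCFA without fatty acids) as one of the two. A broth can support growth on glucose yet hide oligosaccharide use. How often is uncertain, so compare both on your 24 strains first.
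- Put the same two reference strains and uninoculated blanks on every plate, and vary positions between runs to expose edge effects.
- Fix thresholds beforehand from the variation in your existing no-sugar controls, and allow a weak category.
- Confirm borderline calls by final pH or TLC, and negatives by TLC, freezing supernatants as you go. Label growth-only negatives from one broth as undetermined.
- Verify strain identities and buy one lot of each substrate, checking for free sugars that could give false positives.

Keep the 200 µL format, and run your original 24 strains first to link the datasets. Publish the raw readings and media with the calls so that others can rescore them.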